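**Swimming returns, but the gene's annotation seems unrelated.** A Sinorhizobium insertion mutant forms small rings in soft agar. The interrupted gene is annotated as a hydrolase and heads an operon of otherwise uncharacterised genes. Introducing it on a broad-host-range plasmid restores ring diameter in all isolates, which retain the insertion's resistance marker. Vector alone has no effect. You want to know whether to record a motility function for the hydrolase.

**Cause:** This pattern can arise in two ways. The hydrolase may support swimming, or the insertion may have silenced later genes that the plasmid reactivates. A crossover within the shared gene, beyond the insertion, would connect the plasmid promoter to those genes while keeping the marker. This could affect every isolate, and vector alone offers no sequence for that crossover. Recombination is an inferred explanation whose prevalence has not been established.

**Diagnosis:** Test the swimming isolates themselves. Using the cultures assayed for motility, compare downstream transcripts by RT-qPCR with those of wild type, mutant and vector control. Check for integration by Southern blot or vector-to-chromosome PCR, and for repair with chromosomal primers flanking the cloned region. Recovering free plasmid does not rule out integration.

**Action:** Credit the hydrolase with rescue if swimming recovers while the later genes remain silent. If their expression recovers too, withhold the annotation, although the hydrolase may still contribute. Construct an unmarked in-frame deletion, restore the gene at a remote site with little shared sequence, and recheck both expression and swimming.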